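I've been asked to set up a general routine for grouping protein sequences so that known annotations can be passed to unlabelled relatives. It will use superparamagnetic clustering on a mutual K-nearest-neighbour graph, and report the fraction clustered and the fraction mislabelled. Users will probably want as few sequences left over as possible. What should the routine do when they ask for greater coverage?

The easy response would be to turn K up and start again, but large fixed K costs accuracy on PDB, SwissProt and bacterial genomes. In PDB, the move from 20 to all neighbours does most of its damage among sequences that already had clusters. Elsewhere I'd need separate scores for shared, gained and lost sequences before saying where the errors lie.

So the routine must hold on to its earlier work. I'll filter at E ≤ 0.1, convert to d = −1/log10(E), and open with K=2. An upward temperature scan will identify leaves, which melt without branching into multiple subclusters of three or more. Those become fixed, each reduced to whichever member has the smallest total distance to the rest. These members and the remaining sequences go through the same process at 6, 20, 64 and finally all neighbours.

Against K=20, that means modestly better coverage and a lower error rate on PDB and SwissProt, and similar coverage with about a third fewer errors on bacterial genomes. I'll make staging the default.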